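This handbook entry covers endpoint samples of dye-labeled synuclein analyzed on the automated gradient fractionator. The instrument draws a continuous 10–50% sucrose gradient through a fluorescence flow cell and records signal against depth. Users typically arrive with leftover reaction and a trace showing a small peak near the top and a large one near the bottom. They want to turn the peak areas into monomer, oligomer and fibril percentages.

1. Centrifuge leftover reaction in sucrose-free buffer at 100,000g for 30 minutes. Dense oligomers can share the bottom peak with fibrils whatever the detector, but this spin leaves them suspended.
2. Determine s, supernatant concentration over starting concentration, by densitometry, because aggregation can alter fluorescence. Fibrils account for 100 × (1 − s) percent.
3. Immediately run the supernatant on the gradient at 113,000g for 4 hours to resolve the soluble species.
4. Divide the remaining percentage according to protein recovered. Material matching fresh monomer is monomer and, with fibrils removed, everything deeper is oligomer.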